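A cell biologist might assume that one neuron-making recipe suits any starting cell. Yet the medium and chemical cocktail used for fibroblasts give few dopamine-type neurons from glial progenitors. These do far better in another medium without the cocktail, possibly because they are developmentally closer to neurons.

Likewise, an enzymologist would supply glutathione to every glutathione transferase. With one test ester, however, it accelerates some fungal enzymes and silences others, probably through competition. In each field, a standard condition underrates candidates that work best elsewhere.

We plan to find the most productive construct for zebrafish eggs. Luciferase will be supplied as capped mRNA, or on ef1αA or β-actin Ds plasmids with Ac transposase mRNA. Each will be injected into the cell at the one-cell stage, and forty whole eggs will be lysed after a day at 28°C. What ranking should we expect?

| Part | Neurons | Enzymes | Eggs |
|---|---|---|---|
| Candidates | Cell types | Transferases | Constructs |
| Shared setting | Medium | Glutathione | Injection site |
| Possible loss | Good source | Usable enzyme | Best producer |

Any ranking may be specific to that site, and understate a construct that works better outside the embryo.

In medaka, the three roughly tie in cytoplasm, but yolk injection lifts ef1αA about 3.5-fold, with somewhat lower survival and no comparable gain for the others. Zebrafish yolk passes material into the embryo more readily, so neither result can be assumed. Inject every construct at both sites, starting plasmids at 10 ng/µL with 100 ng/µL Ac mRNA. Record survival, and rank by lysate activity per unit of total protein. If the medaka pattern carries over, ef1αA in yolk should lead.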